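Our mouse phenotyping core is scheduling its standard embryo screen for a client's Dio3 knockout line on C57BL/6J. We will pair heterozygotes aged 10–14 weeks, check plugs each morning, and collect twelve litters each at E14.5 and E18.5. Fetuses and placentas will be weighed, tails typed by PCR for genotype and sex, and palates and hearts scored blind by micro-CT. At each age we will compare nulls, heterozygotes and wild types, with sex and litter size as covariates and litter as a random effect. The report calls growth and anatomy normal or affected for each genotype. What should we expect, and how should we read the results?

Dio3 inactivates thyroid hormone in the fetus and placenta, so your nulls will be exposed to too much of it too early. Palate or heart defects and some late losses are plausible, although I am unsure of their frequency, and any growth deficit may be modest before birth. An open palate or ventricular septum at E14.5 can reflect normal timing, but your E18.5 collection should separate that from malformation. Before calling any genotype normal, ask whether the reference fetuses have had a normal pregnancy. Every wild type here has a heterozygous mother and develops beside mutant siblings, so reduced hormone clearance could reach it too. Anything that shifts the whole litter cancels from a littermate comparison. All three genotypes could therefore match while all are affected. I cannot predict the size or direction of such a shift, but this design would not measure it.

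Add concurrent wild-type by wild-type litters at both ages, using breeders from the same colony matched for age and parity, and score them blind with the rest. Keep the two wild-type groups separate. Nulls against their littermates give the fetal genotype effect, while intercross wild types against the new controls give the shared effect, with the dam as the replicate. Make each normal or affected call against the new controls, one age at a time. Because Dio3 is imprinted, label the heterozygotes as a mixture of parental origins.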